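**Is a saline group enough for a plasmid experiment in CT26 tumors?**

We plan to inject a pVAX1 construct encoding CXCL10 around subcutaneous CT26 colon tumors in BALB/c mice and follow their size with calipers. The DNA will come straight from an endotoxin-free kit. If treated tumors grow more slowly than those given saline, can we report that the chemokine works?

**Best answer**

You could be crediting the chemokine for something the DNA preparation does without it. In C57BL/6 mice, empty pcDNA3.1 from the EndoFree anion-exchange kit slows established B16F10 melanoma when injected around the tumor, even at endotoxin readings below 0.1 EU/ml. Vector further extracted with Triton X-114 does very little. Whether this extends to pVAX1 or CT26 is unsettled, but I would start by extracting both your construct and its empty backbone.

Using endotoxin-free solutions, bring the DNA to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M. Vortex with 0.03 volumes of TE-equilibrated Triton X-114. Ice for 15 minutes, warm at 37°C for ten, and spin at 400 × g for two at room temperature. Keep the upper phase. After three extractions, precipitate with 0.7 volumes of isopropanol, wash with 70% ethanol, redissolve in TE and dilute in PBS.

Check your batch in CT26 by comparing PBS with equal doses of kit-only and extracted empty vector. Credit CXCL10 only if the construct beats identically prepared empty pVAX1.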